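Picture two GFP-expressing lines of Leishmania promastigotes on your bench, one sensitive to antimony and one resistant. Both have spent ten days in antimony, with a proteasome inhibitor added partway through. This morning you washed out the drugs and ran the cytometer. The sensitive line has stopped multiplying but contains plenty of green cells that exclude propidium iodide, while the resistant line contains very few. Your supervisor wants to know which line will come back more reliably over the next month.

You cannot tell yet, and the answer may be the reverse of what you see. Excluding dye requires an intact membrane, and glowing requires leftover protein. An arrested cell can have both and never divide again, even if the inhibitor was reversible. Meanwhile, a handful of competent cells, barely detectable, can refill a flask.

So make the culture your unit of measurement. For each line, dose and schedule, treat several independent cultures, including antimony-only controls. Wash them, record absolute viable counts, and look weekly for motile, multiplying cells. Fix a deadline, say day 28, and calculate p as cultures regrown divided by cultures started. Attach a binomial interval, and compare the lines on that basis.

Check that the controls regrow and that positives survive passage. Keep the negatives a few weeks longer, since recovery can be slow, and report "no regrowth by day 28" rather than sterility.

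The evidence for this reversal is thin, and it depends on the drug. Your own flasks will tell you whether it happens here.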